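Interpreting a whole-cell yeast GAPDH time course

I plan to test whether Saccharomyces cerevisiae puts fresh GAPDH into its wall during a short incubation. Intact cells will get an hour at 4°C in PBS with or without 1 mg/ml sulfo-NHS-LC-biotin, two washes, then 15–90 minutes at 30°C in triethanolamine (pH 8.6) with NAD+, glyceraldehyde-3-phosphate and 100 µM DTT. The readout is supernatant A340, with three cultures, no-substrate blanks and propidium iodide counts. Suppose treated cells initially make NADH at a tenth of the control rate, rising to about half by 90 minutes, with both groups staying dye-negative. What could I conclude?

You could reasonably conclude that fresh, active GAPDH becomes available outside the plasma membrane within 90 minutes. This fits delivery to the wall, although the assay counts enzyme held there together with any that continues into the buffer.

Sulfo-NHS-LC-biotin is charged and largely excluded by intact membranes, so it modifies external proteins while sparing the cytoplasmic pool. The initial drop to a tenth of the control rate indicates that it disabled about 90% of the accessible activity. It forms stable amide bonds with lysines, which neither 100 µM DTT nor pH 8.6 will reverse on this timescale. Returning activity is therefore best explained by enzyme that was out of reach during labelling.

The alternative most worth weighing is that treatment damages the cells, gradually letting substrates reach their abundant cytoplasmic GAPDH. Your propidium iodide counts address this. A membrane leaky enough to pass NAD+ or release a roughly 145 kDa tetramer should also admit the dye, so cells that stay negative argue against damage as the source. The no-substrate blanks likewise account for absorbing material shed by the cells and for NADH made from endogenous substrates.

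Calculate the rates from the slopes between successive time points, and show the absolute values for each culture so that the rise in treated cells can be seen directly. If the control rate is about steady, going from a tenth to a half is a fivefold increase, replacing roughly 40% of the control activity. If the control also accelerates, the amount delivered is greater still.

Here, fresh means newly exposed and need not mean newly synthesised. Cells in this nutrient-free buffer would most plausibly draw on GAPDH they already contain, and the time course leaves its route across the membrane open.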